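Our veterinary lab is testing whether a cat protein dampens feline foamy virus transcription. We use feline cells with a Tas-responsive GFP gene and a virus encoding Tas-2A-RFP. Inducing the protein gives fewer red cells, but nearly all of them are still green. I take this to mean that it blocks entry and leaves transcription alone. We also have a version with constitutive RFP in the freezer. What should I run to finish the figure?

Run the constitutive version, because your result does not exclude transcriptional inhibition. With Tas-2A-RFP, a cell is red only if it makes Tas. Silenced infections vanish from the count, so titer falls while overlap stays high. An independent promoter keeps them visible, and inhibition of the internal promoter should then appear mainly as a smaller green share.

Expect that share to be low even without induction. Budget for a tenth, but treat this as a guess borrowed from one human-cell system.

In a low-multiplicity pilot, measure the red fraction f and the green share of red cells p in each arm. Then acquire N = k/(f × p) cells, with k = 400 double-positives for about 5% relative error. If f is 0.04, you need 100,000 cells at p = 0.1 and a million at p = 0.01. Plot titer and share for both viruses.

To test for a block at or before integration, count resistant colonies from a single-cycle vector with a constitutive resistance gene, alongside an integrase inhibitor control.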